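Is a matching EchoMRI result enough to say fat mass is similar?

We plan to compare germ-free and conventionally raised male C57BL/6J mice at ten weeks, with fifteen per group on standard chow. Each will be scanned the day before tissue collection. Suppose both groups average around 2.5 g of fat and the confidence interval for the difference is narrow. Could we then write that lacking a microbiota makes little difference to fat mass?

No, because a narrow interval cannot tell you that the reading means the same thing in both groups. When a germ-free mouse is killed and its oversized caecum taken out, its fat reading loses between 5% and 50%, with poor agreement between the before and after values. Caecal contents being read as fat is the likely explanation, though death and dissection may play a part. Scanning everyone again without the caecum won't settle it, as conventional mice then read higher.

Use your tissue collection to weigh the fat. Ask one colleague to record body weight and remove and weigh the full caecum. Another, who knows neither the group nor the caecal size, then cuts out and weighs the interscapular brown, inguinal white and visceral white depots, following the same landmarks every time.

Compare grams for each depot. Should the groups differ in size, try caecum-free body mass as a covariate, since total weight includes roughly 3 g of caecum in germ-free adults.

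These pads hold only part of the body's fat, so call them an index of adiposity, and base your claim on them.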